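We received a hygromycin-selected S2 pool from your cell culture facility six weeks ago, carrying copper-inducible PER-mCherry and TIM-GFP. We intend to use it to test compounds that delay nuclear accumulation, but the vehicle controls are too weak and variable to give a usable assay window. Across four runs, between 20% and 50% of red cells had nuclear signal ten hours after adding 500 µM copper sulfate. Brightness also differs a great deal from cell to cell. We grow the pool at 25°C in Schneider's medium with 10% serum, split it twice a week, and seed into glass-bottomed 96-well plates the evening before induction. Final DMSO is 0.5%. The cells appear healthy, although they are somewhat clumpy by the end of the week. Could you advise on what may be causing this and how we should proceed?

The likeliest cause is uneven PER and TIM expression, because pooled cells carry different copy numbers and ratios. Ten hours may also be too early with continuous copper induction.

1. Rescore existing images by brightness in both channels. If moderately bright double positives respond consistently, gate on those.
2. Image hourly from 6 to 24 hours, with and without 0.5% DMSO. Compare continuous copper with a three-hour pulse and washout, which should tighten timing.
3. Include an early-passage vial maintained in hygromycin, since better performance would indicate drift.
4. Disperse clumps gently and seed equal numbers of log-phase cells on concanavalin A for clearer scoring.
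5. If double positives stay cytoplasmic, transfect full-length importin α1 versus empty vector. It imports TIM, which carries PER, and some S2 sublines may have too little. If it helps, screen with and without it, since excess could hide subtle delays.

If variability persists, ask us about sorting double positives or deriving clones. Hold off on compounds until vehicle controls reproducibly reach roughly 70% nuclear.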